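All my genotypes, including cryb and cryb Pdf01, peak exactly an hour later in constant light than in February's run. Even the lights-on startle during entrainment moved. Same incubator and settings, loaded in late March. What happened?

This is almost certainly daylight saving time. Clocks go forward in March in both North America and Europe, and the recording computer probably updated itself while the incubator timer stayed on standard time. Lights that still came on at 08:00 by the incubator were then logged at 09:00. The startle is the giveaway, because it is a direct response to the lights and marks when they actually switched, whatever the flies' clocks were doing.

To confirm it, compare the incubator's clock with the computer's. If your monitors have light sensors, also find the first lights-on reading in each run's raw file, which should differ by 60 minutes. If the two clocks agree now, ask whether someone has since reset one, and check that the analysis used the same start time and bin labeling for both runs.

Provided the change came before loading, the flies had a normal schedule and you don't need to repeat anything. Keep the raw files as they are, set ZT0 for each run to its recorded lights-on, and express the constant-light peaks relative to that. Without a light record, the startle in one-minute bins is a good substitute. The runs should then line up, and differences between genotypes within a run are unaffected either way.

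Do check whether the changeover fell during the recording, which is possible with Europe's date on the last Sunday of March. In that case, look for a skipped hour in the timestamps early that morning, and correct only the readings after it. Make sure your software hasn't filled the apparent gap with zeros.

Before the next run, put the computer on UTC or turn off its daylight saving adjustment, then set the incubator to match. Do this while nothing is recording, and leave a note on both so that nobody corrects them in autumn.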